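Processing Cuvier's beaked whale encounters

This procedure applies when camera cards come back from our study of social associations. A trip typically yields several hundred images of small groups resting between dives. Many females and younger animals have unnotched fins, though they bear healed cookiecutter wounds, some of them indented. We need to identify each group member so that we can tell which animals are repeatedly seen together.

1. Keep all images with discernible fin or body detail, including distant, quartering, and partial views. This step matters most, because indented scars can be more visible off the perpendicular. Screening for side-on fins can erase a companion from the record.
2. File by surfacing, then animal, retaining the best image per region, side, and angle. Different angles can reveal different scars, so they are not duplicates.
3. Assign focus 1, 4, or 9 and contrast 1, 3, or 9, then add them. Read 2–4 as excellent, 5–7 as good, 10 as fair, and 12 or above as poor. Use this for scars, since it measures clarity without penalizing heading.
4. Enter angle and fin visibility separately. A foreshortened or hidden fin says little about whether the flank is readable.
5. Log view, mark type, position, and scar count for searching. To guard against false matches, two staff must agree on multiple marks, one conspicuous, for plain-finned animals.
6. Track familiar scars across several surfacings and note when they vanish from view. Evidence for the angle effect is informal, so we must find our own limits.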